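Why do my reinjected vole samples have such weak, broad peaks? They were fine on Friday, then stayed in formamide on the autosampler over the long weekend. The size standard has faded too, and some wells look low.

The samples most likely deteriorated on the autosampler. At room temperature, formamide exposed to water from the samples and air breaks down into ions that compete with DNA during injection, giving weak, poorly resolved peaks. The dyes can deteriorate too. Your faded size standard fits this and points away from the PCR. The low wells suggest evaporation through the septa as well, which concentrates salts and can leave capillary tips barely submerged.

Make a new plate from the original PCR products. Use your usual dilution, typically 1 µl in 10 µl of freshly thawed Hi-Di formamide with 0.3 to 0.5 µl of size standard. Heat at 95 °C for three minutes, chill on ice, spin out bubbles and run it that day under a clean septum. Topping up the old wells or injecting for longer may recover some signal, but is unlikely to restore sharpness.

The other possibility is the instrument, which also sat all weekend and may have low buffer, tired polymer or a bubble. Before committing the whole plate, run one injection of fresh standard in fresh formamide alongside a few old wells. If only the fresh wells are sharp, the old plate is the problem. If both look bad, replace the buffer and water, clear bubbles from the pump and change the polymer if it is overdue. Should that fail, try another batch of formamide and standard, then suspect the array, especially if the same capillaries are always poor.

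Friday's data are still valid, so you only need to repeat the samples you wanted a second look at. Don't score the faded traces, because a weak allele can disappear and make a heterozygote look homozygous. If the original products sat unfrozen, check the new sizes against Friday's, since leftover Taq can add an extra base at some markers. If they have shifted or no PCR product remains, re-amplify from the DNA.

In future, aim to reinject within about 24 hours. For a weekend, swap the septum for a foil seal and freeze the plate at -20 °C, along with the leftover PCR products.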